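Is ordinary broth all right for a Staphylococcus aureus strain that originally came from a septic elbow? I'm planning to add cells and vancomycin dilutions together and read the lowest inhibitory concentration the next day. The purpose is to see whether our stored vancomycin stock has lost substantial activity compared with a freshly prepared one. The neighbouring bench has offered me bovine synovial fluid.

You're comparing two drug stocks, so no joint is being modelled. Synovial fluid matters when you want to mimic joint infection. Shaken in it, S. aureus forms small aggregates and later visible clumps, and in bovine fluid it can take far more antibiotic to inhibit. People doing that work should check their own setup at both sizes, as labs' findings diverge.

Your strain is simply an indicator of drug activity, and both stocks will face the same broth culture. Run them side by side in broth, dosing at inoculation.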